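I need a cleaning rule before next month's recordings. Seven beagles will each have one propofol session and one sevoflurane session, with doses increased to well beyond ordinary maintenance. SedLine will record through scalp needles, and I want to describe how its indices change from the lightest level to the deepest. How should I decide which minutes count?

My reflex would be to sort by artifact percentage and delete the worst minutes. That could erase the deep end of my dataset, because this monitor can flag heavily suppressed canine EEG even when there is hardly any muscle activity.

So I need to save the raw waveform and read each minute against its suppression ratio and muscle signal. That includes the apparently clean minutes. At peak suppression I expect average artifact to sit below the awake value with propofol and well above it with sevoflurane. The drug is just one possible reason for that unexplained gap.

I will also test my setup dog by dog, picking flat and continuous segments with relaxed muscles and untouched needles. If the flag keeps coming with flat EEG and going when activity returns, a threshold would strip out deep anesthesia. If both kinds read high, I will hunt for electrode trouble or interference. If both read low, suppression isn't being flagged.

My rule will be to keep real suppression at any artifact value and remove movement and verified electrode failures.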